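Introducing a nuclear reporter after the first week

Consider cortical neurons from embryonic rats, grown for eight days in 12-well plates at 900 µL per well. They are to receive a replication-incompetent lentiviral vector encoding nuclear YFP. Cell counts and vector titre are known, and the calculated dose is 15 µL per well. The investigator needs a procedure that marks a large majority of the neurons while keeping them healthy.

A correct dose does not guarantee access. Neurons of this age are enclosed in a hyaluronan-rich network that can be too fine for the particles, so vector alone tends to leave some unmarked. Mild digestion improves coverage without noticeably reducing survival.

Prepare same-day bovine testicular hyaluronidase at 90 U/mL in complete medium (milligrams = required units ÷ lot activity in U/mg). Retain 585 µL of conditioned medium, then add 300 µL of warm enzyme followed by the vector. Rock the plate and **leave this 30 U/mL mixture for at least two days** before resuming twice-weekly one-third feeds. Do not increase the dose, as 100 U/mL harms cultures this young.

After seven days, count YFP-positive nuclei as a proportion of NeuN-positive nuclei. Because supporting evidence is modest, include sister wells at 0 and 10 U/mL, and check death with propidium iodide and Hoechst after three and seven days. Keep treatment identical across experimental groups. Lower or omit the enzyme if it alters morphology or physiology, and avoid it where intact perineuronal nets are required.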